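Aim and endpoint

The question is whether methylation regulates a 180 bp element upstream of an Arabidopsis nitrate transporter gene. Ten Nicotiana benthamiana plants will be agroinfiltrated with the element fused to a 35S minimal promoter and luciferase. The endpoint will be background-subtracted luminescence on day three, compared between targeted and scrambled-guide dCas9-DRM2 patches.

A null DRM2 comparison will not count as methylation independence, because reporters in these leaves can lose substantial signal under demethylation despite gaining none noticeably from a methyltransferase. As this is known only for the methylation-activated Col-0 eMEMS element, our baseline methylation will be considered unknown.

We will therefore run dCas9-TET1cd concurrently. One central and two end guides will be tested and analyzed separately, since detection can hinge on the guide. A change with active TET1cd relative to both dead-enzyme and scrambled-guide controls will classify the element as responsive, whatever DRM2 shows.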